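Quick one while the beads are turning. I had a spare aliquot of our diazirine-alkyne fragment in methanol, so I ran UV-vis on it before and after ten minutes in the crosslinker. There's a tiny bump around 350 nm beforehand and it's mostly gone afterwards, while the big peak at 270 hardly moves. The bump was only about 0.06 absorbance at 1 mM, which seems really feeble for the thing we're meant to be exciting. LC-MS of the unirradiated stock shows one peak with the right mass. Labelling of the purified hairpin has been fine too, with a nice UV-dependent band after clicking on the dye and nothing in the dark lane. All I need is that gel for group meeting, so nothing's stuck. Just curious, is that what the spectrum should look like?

Yes, that's just what it should look like. An absorbance of 0.06 at 1 mM in a 1 cm cell gives an extinction coefficient of about 60 per molar per centimetre, which is normal for an alkyl diazirine. The transition near 350 nm is inherently weak, but the lamp supplies plenty of photons and an excited diazirine reacts efficiently, so feeble absorption is enough.

The bump disappearing shows that the diazirine is being consumed, and that ten minutes in your crosslinker photolyses most of it. The big 270 nm peak is most likely the aromatic part of your fragment, which should come through largely unchanged.

With the right mass, a UV-dependent band and a clean dark lane, everything agrees, so go ahead and show the gel. Keep the two spectra as well, since repeating that measurement is an easy way to check the lamps if labelling ever drops off.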